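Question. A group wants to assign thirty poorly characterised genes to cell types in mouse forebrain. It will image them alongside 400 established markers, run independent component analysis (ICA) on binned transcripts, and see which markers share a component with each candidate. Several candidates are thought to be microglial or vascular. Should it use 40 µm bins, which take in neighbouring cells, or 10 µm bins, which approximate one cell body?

Model answer. This is inference by association, so everything rests on whether the sampling unit lets associations show. Mixed samples can be untangled when their ingredients vary in proportion. Samples with hardly any content offer little evidence of what accompanies what.

At 10 µm, ICA on a panel of this size returns many components with only one contributing gene, probably because the bins are so sparse. A truly microglial candidate could then stand alone and be declared unrelated to any known cell type.

The group should start with 40 µm. At that width, microglia and endothelial cells are still recovered as multigene signatures, giving candidates something to join. To verify it, they should repeat the fit at 10, 20, 30, 60 and 90 µm, score a gene as contributing when its loading is at least three standard deviations from the component mean, and plot the proportion of one-gene components. Candidates should be assigned only at a width safely above the steep part of that curve.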